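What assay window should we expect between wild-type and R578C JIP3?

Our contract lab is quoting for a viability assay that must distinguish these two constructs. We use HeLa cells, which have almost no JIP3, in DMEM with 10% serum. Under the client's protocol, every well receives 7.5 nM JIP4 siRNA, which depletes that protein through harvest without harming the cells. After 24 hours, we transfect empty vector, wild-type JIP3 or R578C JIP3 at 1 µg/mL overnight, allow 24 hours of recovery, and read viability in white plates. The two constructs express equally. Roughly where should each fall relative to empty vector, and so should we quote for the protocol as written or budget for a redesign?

We begin with cells that have almost no JIP3 and then remove its closest relative, JIP4. They tolerate that, so by the time the plasmids arrive there is no viability deficit for wild-type JIP3 to rescue. If R578C were simply inactive, both constructs would sit near empty vector. Any useful window has to come from the mutant doing harm.

That is plausible, because R578C is a recurrent, dominantly acting missense change in a scaffold that couples motors, cargo and JNK signalling. If it only poisoned normal JIP3 or JIP4, we would have removed its targets and could lose the effect. But losing both proteins is harmless here, so that mechanism would offer little window with JIP4 present either. An altered scaffold that misdirects transport or promotes stress signalling would still have its motors and kinases available, with less competition from JIP4. We therefore have no good reason to drop the siRNA.

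Next comes the overnight transfection. Two transfections can cost us cells, but empty vector shares that burden, and 1 µg/mL is an ordinary dose. Excess wild-type scaffold might depress viability slightly, though equal expression makes the comparison fair. Untransfected cells will keep growing and contribute signal, so even a strongly toxic mutant should give only a partial drop.

By reading time we have had roughly 40 hours of expression, enough for death or slowed division to register in HeLa. Any dying cells discarded at the medium change still count as lost signal, so that step preserves the difference. White plates suit a luminescent readout, which should resolve a gap of a few tens of percent with normal replication.

We should quote for the protocol as written, expecting wild-type at roughly 90 to 100% of empty vector and R578C at roughly 50 to 70%, a window of about 1.5-fold. We can be moderately confident of the direction, and less sure of the size, since the mutant's toxicity is inferred from its likely mechanism.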